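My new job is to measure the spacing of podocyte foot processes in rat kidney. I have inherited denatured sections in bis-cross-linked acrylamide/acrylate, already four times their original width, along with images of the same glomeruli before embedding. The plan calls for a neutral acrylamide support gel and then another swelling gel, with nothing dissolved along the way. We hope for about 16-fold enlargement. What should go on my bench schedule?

I need a quench before each new casting. Some bis molecules react at just one end, so my gels still carry vinyl groups. If I simply pour the next mixture, its growing chains can incorporate them and stitch the networks together. That could restrict swelling or warp the spacing I want. Rinsing will not help, since the groups belong to the polymer itself.

I will use them up by rocking the gels for 2.5 hours at 37 °C in water containing 0.2% ammonium persulfate, 0.2% TEMED and no monomer. Two 30-minute water washes follow, one at 37 °C and one at room temperature, so that stray initiator cannot set the next mixture early.

Then I can cast the neutral gel, which keeps the sample from shrinking in ionic monomer. It brings fresh vinyl groups, so I must repeat the quench and washes before the final gel, checking that any staining survives.

I do not know how much this will improve kidney, as some protocols manage without it. I will leave neighboring sections unquenched and compare scale and distortion against the original images.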